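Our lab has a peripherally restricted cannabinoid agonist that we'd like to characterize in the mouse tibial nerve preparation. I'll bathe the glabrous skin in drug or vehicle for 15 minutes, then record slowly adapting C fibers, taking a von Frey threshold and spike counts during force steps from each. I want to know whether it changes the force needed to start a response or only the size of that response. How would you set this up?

The usual approach compares median filament thresholds and reads a tie as no change, but filaments come in discrete forces, so different thresholds can share a median. In mouse skin-nerve recordings, firing can fall while those medians stay identical. The evidence for missed shifts is thin, resting on separate recordings rather than a direct comparison of methods. Still, use a continuous force ramp, which does detect threshold increases in your fiber type.

1. Hold the oxygenated bath at 32°C and pH 7.45. Select units conducting below 1.2 m/s, and record 2 minutes of baseline.
2. Drive a flat 0.8 mm tip from 0 to 100 mN over 10 seconds under feedback control. Threshold is the force at the first spike.
3. Run your force steps separately to measure firing.
4. Calculate the agonist-minus-vehicle threshold difference and its confidence interval.

Decide now what increase would matter. Report any loss of firing, and describe the agonist as sparing threshold only if the interval's upper limit falls below that increase.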